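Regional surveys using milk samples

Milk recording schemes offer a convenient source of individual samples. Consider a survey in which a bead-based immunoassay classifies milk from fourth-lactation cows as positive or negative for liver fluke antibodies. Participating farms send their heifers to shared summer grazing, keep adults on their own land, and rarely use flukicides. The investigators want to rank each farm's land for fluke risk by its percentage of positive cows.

The shared heifer grazing, usually without subsequent treatment, undermines this ranking. Infection acquired there can apparently sustain antibodies in many cows for years, whichever instrument detects them. Retain the numerical signals, compare them across lactations, and add faecal tests. Moderate signals declining with age, with scant eggs, suggest persistence, whereas sustained high signals with strong coproantigen results and several shedders suggest reinfection. Because support for these patterns is limited, verify them by retesting initially negative cows after a season spent solely on the home land. Their conversion is what demonstrates local transmission.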